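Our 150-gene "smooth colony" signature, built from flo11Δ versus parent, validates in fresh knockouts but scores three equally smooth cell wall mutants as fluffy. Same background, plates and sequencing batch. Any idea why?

Your signature probably detects loss of FLO11 rather than smoothness. Deleting FLO11 can alter many genes, including its own regulators, possibly through feedback, whereas smoothness alone can change very few. Fresh knockouts share that genotype, while wall mutants can be smooth with FLO11 still transcribed.

- Check whether FLO11, the marker or a few large changes dominate the score. Remove them and rescore.
- Cluster all strains on the 150 genes, and check FLO11, TEC1, MGA1 and FLO10, which I'd expect to fall strongly only in flo11Δ. If the wall mutants resemble the parent throughout, they are probably smooth by another route, such as failing to anchor Flo11. Surface staining of tagged Flo11 would test that.
- Look for blocks moving in opposite directions, since a wall stress response could cancel a shared signal.

For a general signature, retrain on changes of similar size across smooth genotypes, holding out one whole genotype at a time, ideally with additional fluffy strains. Your least changed wall mutant best estimates the effect of shape. If nothing survives, keep yours as a flo11Δ signature.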